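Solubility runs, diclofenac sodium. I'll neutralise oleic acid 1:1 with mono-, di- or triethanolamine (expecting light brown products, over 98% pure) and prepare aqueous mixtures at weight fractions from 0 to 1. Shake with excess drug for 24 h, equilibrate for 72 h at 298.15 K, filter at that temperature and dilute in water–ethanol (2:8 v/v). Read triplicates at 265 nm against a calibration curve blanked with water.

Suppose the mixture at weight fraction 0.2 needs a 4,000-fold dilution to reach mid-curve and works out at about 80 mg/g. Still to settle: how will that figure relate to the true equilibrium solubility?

The shake-flask method with UV detection works best with transparent, mobile solvents and a well-defined solid that can be filtered away. Ethanolamine oleates are coloured surfactants, so those assumptions need sizing up.

A water blank leaves any ionic liquid absorbance uncorrected. After 4,000-fold dilution, however, the sample contains about 20 μg/g of drug and just under 50 μg/g of ionic liquid. Diclofenac should give an absorbance of roughly 0.5. Ethanolammonium ions, carboxylate and an isolated double bond barely absorb at 265 nm, leaving mainly the coloured impurities, at under 1 μg/g. Even if all of these absorbed as strongly as diclofenac, the error would be about 5%, and it is probably less. A band shift is also unlikely, because roughly 0.1 mM oleate in 80% ethanol will not form micelles around the drug.

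Viscosity could slow equilibration and filtration in the oleate-rich mixtures. At weight fraction 0.2 the medium is mostly water, and four days of contact should be adequate provided it mixes during shaking. Drug carried through the filter in micelles properly counts towards total solubility.

The excess solid may also become a hydrate or exchange some sodium for ethanolammonium. The assay would still report the diclofenac dissolved at equilibrium in that mixture, but the residue would need identifying before the value was assigned to a particular crystal form.

The figure of about 80 mg/g should therefore be close to the true equilibrium solubility in that mixture, with any upward optical bias limited to a few percent. It represents total dissolved drug, including the micellar share, expressed as diclofenac sodium. The water blank is adequate at this dilution.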